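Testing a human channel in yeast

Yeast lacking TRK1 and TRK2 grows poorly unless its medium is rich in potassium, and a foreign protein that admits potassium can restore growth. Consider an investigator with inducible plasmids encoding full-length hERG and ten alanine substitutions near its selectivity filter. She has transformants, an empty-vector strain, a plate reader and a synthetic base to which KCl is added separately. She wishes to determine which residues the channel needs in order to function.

The decisive choice is the KCl concentration. The customary 1 mM or less suits efficient uptake proteins, but leaves cells with functional hERG unable to grow. The likely, though unproven, reason is that yeast's strongly negative membrane potential keeps this channel mostly closed. Potassium must therefore be set only slightly below the host's own growth threshold.

To locate that point, pregrow the unmutated and empty-vector strains with 100 mM KCl and wash them thoroughly. Inoculate at OD 0.05 into inducing medium, buffered to pH 6.0 without potassium, containing 0, 1, 2, 5, 7.5, 10, 15, 20, 30 or 100 mM KCl. Follow growth at room temperature for four to five days. Calculate each slope of ln(blank-corrected OD) against time, and subtract the vector's slope from the channel's. Adopt the concentration with the greatest reproducible difference and almost no vector growth.

Expect roughly 5–10 mM, but rely on the local titration, because findings vary among laboratories. Score the substitutions there against both controls and a known inactive allele, and confirm that every strain grows comparably at 100 mM.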